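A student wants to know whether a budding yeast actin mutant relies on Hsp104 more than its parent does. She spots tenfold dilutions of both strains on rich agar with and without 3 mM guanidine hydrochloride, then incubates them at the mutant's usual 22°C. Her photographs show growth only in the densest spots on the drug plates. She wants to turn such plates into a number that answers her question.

Start with how a colony arises. A cell must divide repeatedly until its descendants become visible. If N cells are plated and each succeeds with probability p, the expected count is C = N × p.

Guanidine multiplies that probability by a factor E. For samples from one culture, N is proportional to volume times the dilution fraction, so:

E = (colonies with drug ÷ undiluted volume represented) ÷ (colonies without drug ÷ undiluted volume represented).

E includes every effect of guanidine, whether or not Hsp104 is involved. At 30°C and 3 mM, wild-type E is close to one, which makes it tempting to ignore. Near 22°C it can approach zero. Inhibition is also stronger in diluted spots than in streaks, so E cannot be borrowed from another temperature or inoculum.

The mutant's additional sensitivity is therefore R = E(mutant) ÷ E(parent), measured under matching conditions. When the parent barely grows, the denominator approaches zero and R is uninformative. The procedure follows from keeping that denominator measurable.

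1. Choose the warmest temperature that suits the mutant and the question, ideally 30°C.
2. At that temperature, spot matched dilutions of both strains on 0, 0.5, 1, 2 and 3 mM. This pilot is needed because the evidence is qualitative and establishes no working dose at 22°C.
3. Check the plate batch by growing the parent at 30°C.
4. Record colony sizes at matched times, then incubate longer so that slow colonies are not counted as absent.
5. Calculate R at the highest dose that reliably gives isolated parental colonies. Values reproducibly below one indicate extra drug sensitivity.
6. Verify Hsp104 inhibition by passaging a prion reporter through single colonies under those conditions and scoring curing without drug against untreated controls. If no tolerated dose cures, rely on genetics.
7. Attribute the sensitivity to Hsp104 only if deleting HSP104 reproduces it without guanidine.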